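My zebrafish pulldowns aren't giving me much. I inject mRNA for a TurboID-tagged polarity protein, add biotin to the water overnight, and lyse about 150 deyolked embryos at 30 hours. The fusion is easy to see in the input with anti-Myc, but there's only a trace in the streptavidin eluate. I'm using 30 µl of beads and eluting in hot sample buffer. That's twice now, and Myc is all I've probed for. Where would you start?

I'd start with a streptavidin-HRP blot of input, unbound fraction and eluate, alongside uninjected embryos given the same biotin. Myc shows that the fusion is made, but not that it labels anything. Block in BSA, and use leftover samples if you have them.

If the input shows only the endogenous bands also seen in uninjected embryos, labeling is the problem, which is my best guess. Biotin uptake can be limiting, so dechorionate before treatment and try roughly 500 to 800 µM in the water, or coinject biotin with the mRNA. Include GFP-TurboID as a positive control. If that gives a ladder and your fusion doesn't, move the ligase to the other end or lengthen the linker.

If there is a good ladder that stays in the unbound fraction, free biotin is probably occupying the beads. Wash the embryos several times, pass the lysate through a desalting column, and try 60 to 100 µl of beads.

If the ladder leaves the lysate but never appears in the eluate, it is still on the beads. Elute for 10 minutes at 95°C in sample buffer with 2 mM biotin and 20 mM DTT, which is worth doing regardless.

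If the eluate has a good ladder but little Myc, the pulldown may be fine. Fusions usually label themselves strongly, but one that accepts biotin poorly can still label its neighbors. Check its localization and probe the eluate for a known partner before changing the construct.

Your 150 embryos should do for these blots, so sort this out before scaling up for mass spectrometry.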